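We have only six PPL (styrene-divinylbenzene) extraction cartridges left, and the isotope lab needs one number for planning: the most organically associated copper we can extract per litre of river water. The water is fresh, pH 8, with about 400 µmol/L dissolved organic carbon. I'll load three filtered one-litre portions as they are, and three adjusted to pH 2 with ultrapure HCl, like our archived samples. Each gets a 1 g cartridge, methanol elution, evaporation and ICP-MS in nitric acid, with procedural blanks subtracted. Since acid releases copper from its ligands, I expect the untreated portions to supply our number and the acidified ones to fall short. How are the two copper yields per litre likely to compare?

Your yield depends both on how much copper stays bound and on how much of the material binding it sticks to the cartridge. Acid does work against the first, because protons displace copper, especially from weaker sites. But it also neutralizes the carboxyl groups on humic and fulvic material, which is what allows PPL to retain it well. At pH 2, recovery of around half the organic carbon or more is a reasonable expectation. At pH 8, those molecules are highly charged, with little salt in fresh water to screen them, so recovery is likely to be several times lower. Copper complexes can therefore remain intact and pass straight through.

The comparison then turns on whether enough copper stays bound in acid. Your 400 µmol/L of carbon implies tens of micromoles of acidic groups per litre, whereas river copper is typically tens of nanomoles per litre. With that excess, copper can occupy the rare, strongest sites, which are the likeliest to hold some of it at pH 2. For illustration, if PPL retains 60% of the ligands in acid and 15% untreated, only a quarter of the copper needs to stay bound for the yields to tie. That surviving fraction is unmeasured in your water, so the order is not certain.

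The other materials seem unlikely to decide it. Each litre carries 4.8 mg of carbon, a modest load for 1 g of sorbent. The HCl adds roughly 10 mmol/L of chloride, too little to compete seriously with strong ligands for copper. PPL has little affinity for free copper ions, so copper eluted in methanol should be mainly organically associated, and your procedural blanks cover copper from the reagents.

I would therefore expect the acidified portions to give a comparable or higher yield per litre, rather than the shortfall you predict, although a weakly binding ligand pool could reverse that. Run the three-and-three comparison as designed, and give the isotope lab the higher blank-corrected mean with its spread, whichever treatment supplies it. State the loading pH with that number, since it describes the copper extractable under those conditions rather than all the organically bound copper in the river.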